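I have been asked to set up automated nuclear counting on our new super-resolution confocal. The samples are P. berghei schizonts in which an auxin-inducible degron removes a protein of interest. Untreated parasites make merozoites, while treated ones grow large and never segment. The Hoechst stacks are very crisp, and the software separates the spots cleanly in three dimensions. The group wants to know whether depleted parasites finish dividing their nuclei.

What is the software actually finding? It finds masses of DNA, and Plasmodium separates its chromosomes inside an intact envelope. Since the last nuclear division accompanies segmentation, two well-resolved spots in a treated cell could share a nucleus. Better DNA resolution cannot settle that, so I will label the output "Hoechst foci".

I also need Giemsa smears from the same cultures, taken every two hours until after the untreated parasites mature. At a matched late time, I will score nuclear bodies and foci separately as 2–5, 6–10 or more than 10, starting with 100 schizonts per stain and condition in three independent experiments. Flow cytometry will tell me whether the DNA has replicated.

The two counts should roughly agree in segmented controls. If depleted cells have normal DNA content and plenty of foci but few Giemsa nuclei, I will call that consistent with segregation without the final division. Support for this reading is limited, and Giemsa can merge close neighbours. The confocal could settle the matter if we add an envelope marker.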